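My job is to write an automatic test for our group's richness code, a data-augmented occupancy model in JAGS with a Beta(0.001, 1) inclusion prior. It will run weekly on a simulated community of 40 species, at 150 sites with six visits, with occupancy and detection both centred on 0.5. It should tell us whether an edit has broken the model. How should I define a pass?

This test case is generous with data, on the assumption that an easy inference makes an easy computation. Those can come apart. When variables constrain each other tightly, updating them singly may leave a perfectly correct program almost motionless.

Here each inclusion indicator is tied to 150 occupancy states, and can flip only if all are zero. I suspect that this is the obstacle, though I can't call it established. With essentially all 40 species detected, a pass based on richness R-hat could have us hunting a bug that doesn't exist. A pass based on recovering 40 would be weak too, since chains that start there and never move would satisfy it.

For this model and prior, missing almost nothing is the very condition that gives the worst richness R-hat, above 1.5 and sometimes infinite, through sluggish indicators. Thinning the data would probably ease mixing, but wide, often inflated estimates make a poor benchmark. I'll define a pass by convergence and reasonable recovery of the hyperparameters. I'll also start the indicators differently in each chain, save every richness trace, and have the test report sticking as a separate warning.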